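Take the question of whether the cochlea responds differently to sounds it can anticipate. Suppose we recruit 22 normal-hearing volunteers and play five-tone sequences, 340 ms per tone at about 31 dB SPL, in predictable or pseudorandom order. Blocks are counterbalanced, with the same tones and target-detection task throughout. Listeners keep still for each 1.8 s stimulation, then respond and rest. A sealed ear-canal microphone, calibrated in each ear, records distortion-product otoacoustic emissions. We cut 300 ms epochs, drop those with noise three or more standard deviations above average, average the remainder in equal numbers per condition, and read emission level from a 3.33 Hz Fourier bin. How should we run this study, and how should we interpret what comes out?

I first wonder whether listeners might fidget more in one condition, since emissions evoked at about 31 dB SPL are faint and the signal bin also contains noise. With a signal-to-noise ratio of 10 dB, a 1 dB rise in noise would inflate the reading by roughly 0.1 dB, and at 20 dB by roughly 0.01 dB. Faking a few tenths of a decibel therefore needs either marginal emissions or a consistent noise difference of several decibels. That seems unlikely when people keep still during stimulation, respond afterwards and do the same task throughout. Rejecting noisy epochs and averaging equal numbers protects the comparison further, and neighbouring bins will show any remaining imbalance.

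I also consider whether the preceding tone, which necessarily differs between orders, could alter the response through ordinary adaptation. These levels are far below the middle-ear reflex threshold and only weakly drive the olivocochlear reflex. Starting each epoch about 30 ms after onset also avoids most ringing, so I expect little carryover.

I would run the study as designed. Each tone needs to be a primary pair, with a frequency ratio near 1.22 and with the primaries and 2f1−f2 centred on Fourier bins. I would confirm that each ear gives a clear emission, check probe fit between blocks, and average phase-aligned waveforms separately for each frequency. Then I would compare conditions within listeners, reporting noise floors and task performance alongside emission levels.

A consistent difference, probably a fraction of a decibel if present, with matched noise floors would indicate that predictability modulates outer hair cell activity. Efferent feedback would be the likeliest route, although it could reflect attention drawn by regularity as well as prediction itself. A null result would limit the effect to the confidence interval for these stimuli, without excluding anticipation further along the auditory pathway.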